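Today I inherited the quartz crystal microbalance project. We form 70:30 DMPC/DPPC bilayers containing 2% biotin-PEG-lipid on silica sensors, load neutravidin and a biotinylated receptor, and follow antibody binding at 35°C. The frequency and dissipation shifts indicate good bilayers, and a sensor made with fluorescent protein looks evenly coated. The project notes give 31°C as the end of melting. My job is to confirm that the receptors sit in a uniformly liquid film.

That 31°C belongs to lipids with nothing attached. With only four degrees to spare, I have to allow for neutravidin itself inducing gel nanodomains. The microbalance averages over the sensor, and ordinary fluorescence would blur such small patches. Even complete bleaching recovery would show only that the remaining liquid is connected.

First I'll make our mixture, several ratios on either side, and pure DMPC as a fully fluid benchmark. All need the same silica surface, anchor content and temperature, with fluorescence confirming similar protein coverage.

Next comes the measurement I most need, which is atomic force microscopy of one bilayer before and after loading. I'll record roughly 3 µm fields at 35°C, inject neutravidin to our working coverage, leave it about an hour, and record again. If the sensors are too rough, I'll use polished silica throughout and note the substitution.

Then I'll briefly bleach a uniform disc of labelled protein on every composition. Its radius w and recovery half-time t give D = 0.224w²/t, and the intensities give the mobile fraction, R = (final − postbleach)/(prebleach − postbleach).

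Graphing both against DMPC content should reveal a fluid plateau. Sitting on it with R near one would fit a single phase. Lower D with R intact would point to obstacles, and a fall in both would mean the liquid paths are breaking up. The slowdown might be only a sixth or so, so I need replicates.

Any new patches might just be clumped protein. I'll look for them on coated DMPC and see whether they leave on heating and return on cooling.

The effect is thinly documented, its mechanism is unknown, and calling the patches gel is an inference, so my own boundaries must decide. Full recovery alone lets me report connected fluid, possibly containing gel. For a uniform film, I'll pick a ratio comfortably within the plateau.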